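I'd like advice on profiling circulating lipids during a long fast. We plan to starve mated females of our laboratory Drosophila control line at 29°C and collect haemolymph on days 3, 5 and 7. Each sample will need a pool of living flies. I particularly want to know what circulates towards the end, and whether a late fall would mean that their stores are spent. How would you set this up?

Use mineral agar to give yourself the best chance of filling the day 7 pools. The usual medium, based on phosphate-buffered saline (PBS), brings earlier death in females at 29°C. On mineral agar they can last as long as ten days or so. This is established for one laboratory genotype, so confirm it with a few vials of your line on each medium, using one batch and equal agar concentrations.

The recipe is 2% agar plus the ions, trace metals and acetic acid buffer of the published holidic diet, with all its other ingredients omitted. Keep 15 females to a vial at 65% humidity, flip them every two days and log deaths twice daily. Add a fed collection, plus one by day 2 if your line starves quickly.

Neither falling haemolymph lipid nor death proves that tissue stores are empty, whichever medium you use. Set aside vials for measuring whole-body triglyceride and glycogen in dying females.

Unless your check shows no survival benefit, run every fasting collection on mineral agar.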